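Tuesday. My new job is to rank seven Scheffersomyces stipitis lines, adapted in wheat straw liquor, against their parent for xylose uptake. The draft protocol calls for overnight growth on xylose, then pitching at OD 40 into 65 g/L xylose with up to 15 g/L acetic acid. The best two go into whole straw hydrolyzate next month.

Running this as drafted could crown the wrong pair. Straw hydrolyzate makes cells move from glucose to xylose in acid, and a xylose overnight hides any line that got better at that move. Adaptation in xylose-rich liquor does not rule this out.

I'll add a matching glucose overnight for all eight strains, collect both sets before their sugar is gone, and count uptake from the moment of pitching. Each set gets its own ranking against the parent. Should the lists differ, next month's places go to the glucose-grown winners.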